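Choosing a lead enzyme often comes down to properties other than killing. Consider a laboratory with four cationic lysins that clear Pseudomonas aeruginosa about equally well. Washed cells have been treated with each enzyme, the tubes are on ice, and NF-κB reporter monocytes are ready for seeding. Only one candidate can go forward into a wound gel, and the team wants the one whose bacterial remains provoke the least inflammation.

Much of the inflammatory activity left by lysin killing may be unable to cross a 0.22 µm membrane. Routine filter sterilization can reduce a severalfold response to baseline, so a ranking of filtrates may favor whichever enzyme leaves the most easily retained debris. Candidates should be ranked on unfiltered material shown to be sterile by plating.

1. Establish a dose and time at which every candidate leaves no colonies from equal numbers of washed bacteria in endotoxin-free buffer.
2. Reserve whole lysate, since spinning may also remove activity. If supernatant is needed, record the conditions. Five minutes at 6,000 × g is an unvalidated starting point.
3. Keep most of each preparation unfiltered, and filter a matched aliquot solely for comparison.
4. Neutralize residual lysin in the plating aliquots and spread 100 µL of each fraction. Require no colonies after at least a night at 37°C, which gives a detection limit near 10 CFU/mL. Growth calls for stronger treatment or fewer bacteria.
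5. Resuspend the fractions and add 20 µL to about 50,000 monocytes in 180 µL, testing several dilutions in triplicate. Incubate for 20 hours with antibiotics active against the strain.
6. Include buffer, each enzyme alone, untreated culture filtrate and a known agonist. Measure viability, because a toxic candidate can also appear quiet.
7. Divide each signal by the vehicle signal. The share lost to filtration is (unfiltered fold − filtered fold) / (unfiltered fold − 1), provided readings are in the linear range and the unfiltered response is clearly above baseline. Compare whole lysate with supernatant likewise.

If either step removes activity, select the lead using the less processed fraction for all four enzymes. The suspected cause is aggregation of lysin with lipopolysaccharide, peptidoglycan and DNA, but this is unproven and the evidence is narrow. Each candidate therefore needs its own paired measurement.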